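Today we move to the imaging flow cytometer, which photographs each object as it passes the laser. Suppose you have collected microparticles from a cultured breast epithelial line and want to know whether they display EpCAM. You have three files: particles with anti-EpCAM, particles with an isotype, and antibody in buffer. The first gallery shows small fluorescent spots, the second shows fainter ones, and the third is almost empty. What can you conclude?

Microparticles can bind an antibody without carrying its antigen, and they need not bind the isotype equally. A camera cannot tell you why an antibody stuck, and your buffer tube contains no membranes for it to stick to. You could get these three galleries with no EpCAM present.

The gallery you need shows the same antibody on particles from cells that lack EpCAM. Choose a couple of candidates, perhaps fibroblasts and a lymphoid line, and confirm that they are negative. Collect all particles in serum-free medium by one procedure. Stain equal amounts with filtered, titrated antibody, holding clone, fluorochrome and concentration constant. Add a known positive, such as platelet particles stained for CD41.

Acquire everything with the same settings, and inspect annexin V-positive and annexin V-negative objects separately. Lysis in 0.05% Triton distinguishes vesicles from protein complexes, though a nonspecifically stained vesicle dissolves too.

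Should you load the particles onto latex beads, try every antibody on blocked, empty beads first, because laboratories disagree about how well blocking works. If those stay bright, try staining and washing the particles before coupling. Take antibody alone through that procedure too, since aggregates may pellet. Neither order is proven superior, and both need the EpCAM-negative particles.

Now subtract the intensity of the negative particles from that of the epithelial particles. You have detected EpCAM only if the remainder consistently exceeds the variation among negative preparations. If they all brighten alike, report that no specific staining was detected, remembering that small or dim vesicles may escape you. Take a weak or important finding to immunogold electron microscopy.

The microparticle evidence behind this advice comes from one laboratory, so measure each antibody's background on your own instrument. You must also know which cells made your particles, which prevents a direct transfer to plasma or urine.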